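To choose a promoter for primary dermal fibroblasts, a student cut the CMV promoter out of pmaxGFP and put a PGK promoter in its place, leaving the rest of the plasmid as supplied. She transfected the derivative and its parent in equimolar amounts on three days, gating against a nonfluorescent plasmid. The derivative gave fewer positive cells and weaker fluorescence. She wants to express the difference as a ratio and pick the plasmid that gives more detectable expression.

A cell is scored positive when its reporter signal lifts it above the autofluorescence gate. The percentage therefore depends on the vector, the reporter insert and the day's conditions.

Write a readout from one day as M(v, g), for vector v and reporter g. A test plasmid divided by a control then gives

M(v1, g1)/M(v2, g2) = [M(v1, g1)/M(v2, g1)] × [M(v2, g1)/M(v2, g2)].

The first bracket is the vector effect, and the second is the reporter effect. When the reporters differ, even as slightly as TurboGFP and the pmaxGFP protein, the second bracket can depart from one, and a construct with a matched reporter is needed.

Here only the promoter was exchanged. The coding sequence, translation start and gene position are shared, so g1 = g2 and the second bracket equals one. The direct ratio is valid without further cloning.

She should calculate PGK/CMV within each day for percentage and intensity, report the average and spread, and choose the CMV plasmid. This ranks detectable expression, as she intended, and makes no claim about DNA uptake.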